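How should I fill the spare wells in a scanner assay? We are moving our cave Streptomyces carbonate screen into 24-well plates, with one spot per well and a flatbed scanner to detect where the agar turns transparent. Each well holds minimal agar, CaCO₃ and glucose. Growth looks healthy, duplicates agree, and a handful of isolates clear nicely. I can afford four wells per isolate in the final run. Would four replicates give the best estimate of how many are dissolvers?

Use those four wells for two media in duplicate. Fill two with minimal agar containing 2 g/l CaCO₃ and no added sugar, and treat these as your primary test. Fill the other two with identical agar plus 5 g/l glucose, to catch any strains that need sugar.

At present every well shares an ingredient that can switch clearing off. Glucose can help cave Streptomyces dissolve carbonate on dilute nutrient agar, probably by supplying acid, but on minimal medium it can mask more than half of the dissolvers. Nobody knows why. A suppressed strain may grow well and look negative in every replicate, and a scanner cannot detect clearing that never happened.

Include uninoculated wells of both media, protect the plates from drying, and incubate for four weeks at 28°C. Record growth separately from transparency. Give the proportion positive in each condition and in at least one, regarding that last figure as a minimum.

Support for this effect comes from a limited range of strains. To see which way it runs in yours, tally isolates that clear exclusively in sugar-free wells against those that clear exclusively in glucose wells.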